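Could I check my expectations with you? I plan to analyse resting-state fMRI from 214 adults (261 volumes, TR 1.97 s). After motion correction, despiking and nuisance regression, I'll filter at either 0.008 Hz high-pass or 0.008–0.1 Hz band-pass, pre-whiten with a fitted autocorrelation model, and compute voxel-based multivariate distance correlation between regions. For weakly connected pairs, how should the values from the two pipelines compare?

My first thought is that weak pairs should sit near the floor in both pipelines, since pre-whitening is meant to remove autocorrelation. But that floor depends on how many independent time points survive, so I need to count them.

The scan lasts about 514 s and the Nyquist frequency is 0.254 Hz. High-pass filtering leaves roughly 2 × 514 × 0.246, or 253, degrees of freedom. Band-pass filtering leaves roughly 2 × 514 × 0.092, or 95. Nuisance regression reduces both further.

Can pre-whitening restore the difference? It rescales the frequencies that remain, but cannot recover those removed. A gentle filter might leave enough for partial recovery, but an ordinary low-order model will not flatten a spectrum that is nearly empty over 60% of its range. The band-passed series will stay temporally dependent.

That matters because distance correlation compares matrices of distances between time points. If neighbouring volumes resemble each other in both regions, the matrices agree even without coupling, and this positive bias does not average away across 214 people. As a rough guide, with p independent voxel patterns and n effective time points, the uncorrected null value scales like the square root of p/(p + n). For p of 20, that gives about 0.27 with high-pass and 0.42 with band-pass. U-centring removes the bias for independent samples, but leaves the part due to shared autocorrelation.

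Against this, band-passing removes high-frequency noise and could strengthen real coupling. For weak pairs, though, I'd expect that gain to be a few hundredths, against a floor shift of a tenth or more.

So I expect systematically higher values from the band-pass pipeline for weak pairs, mostly as an artefact, with less contrast between weak and strong connections. I'd use high-pass plus pre-whitening, and measure each pipeline's floor by pairing regions from different participants.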